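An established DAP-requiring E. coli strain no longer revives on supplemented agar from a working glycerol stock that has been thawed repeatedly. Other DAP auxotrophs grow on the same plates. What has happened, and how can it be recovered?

Repeated freezing and thawing has most likely killed nearly all of the working stock. Growth of the other auxotrophs shows that the DAP is fine, so the quickest fix is to streak from an untouched master stock. If this tube is all you have, try a liquid rescue:

1. Add 50 to 100 µL of stock to 5 mL of warm SOC or LB with 0.3 mM DAP and any other required supplements. Omit antibiotics, which can kill injured cells even when they are resistant.
2. Shake at 37 °C, or 30 °C for anything temperature sensitive. After two hours, gently pellet 1 mL and plate it on antibiotic-free DAP agar. Give the plate and remaining broth 48 hours, streaking the broth if it turns cloudy.
3. If nothing grows, repeat with all the remaining stock in about 50 mL to dilute the glycerol.
4. Patch several colonies with and without DAP, and confirm their markers and any plasmid, because rescue also enriches contaminants.

If that fails, try an old plate or request the strain from its source. Once it is back, freeze a master and single-use aliquots at −80 °C in 15 to 25% glycerol with DAP. Any tube you reuse should stay on dry ice while you scrape its surface.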